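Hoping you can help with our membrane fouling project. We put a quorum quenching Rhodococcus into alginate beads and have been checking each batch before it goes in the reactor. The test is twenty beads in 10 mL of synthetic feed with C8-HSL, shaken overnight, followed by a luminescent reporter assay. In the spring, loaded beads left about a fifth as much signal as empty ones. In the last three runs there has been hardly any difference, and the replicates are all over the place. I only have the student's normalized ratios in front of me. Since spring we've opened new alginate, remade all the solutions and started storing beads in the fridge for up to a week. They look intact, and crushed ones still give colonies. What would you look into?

I'd get the raw luminescence readings first, especially for the empty beads. My best bet is that the control signal has collapsed, leaving you dividing one background reading by another. That would explain both the ratios near one and the scatter, even with perfectly good beads. Compare the counts with spring's and with the reporter blanks.

If both bead types read near background, either the AHL is disappearing or the reporter isn't responding. Check the remade feed's pH before and after shaking, since alkaline conditions hydrolyse C8-HSL overnight. Buffer with 50 mM MOPS at pH 6.8, avoiding phosphate, which weakens calcium alginate. Make fresh AHL stock and restart the reporter from the freezer. Also plate some crushed empty beads, because contamination with Rhodococcus would erase the difference.

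If both read high, the reporter may be saturated by an overly strong new stock, so try tenfold and hundredfold sample dilutions. If they still match, the beads have probably lost activity, with cold storage the first suspect. Colonies only show that some cells survived. Try fresh beads, or let stored ones recover overnight in aerated feed, and check cell loading against the spring records. I'd suspect the alginate last, unless bead size or firmness has changed.

One run should separate these. In triplicate, incubate AHL with no beads, empty beads, fresh loaded beads, stored loaded beads and an equivalent amount of free cells, all in buffered feed. Add a bead-free tube of your current feed. Sample at 0, 2, 6 and 20 hours and read against a fresh standard curve, recording reporter OD. Failed standards implicate the reporter or stock, while loss only in unbuffered blanks implicates pH. Active free cells with inactive fresh beads point to encapsulation. If free cells fail too, return to the frozen Rhodococcus stock.

For future batches, require the empty-bead signal to fall within the standard curve's working range before anyone calculates a ratio.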